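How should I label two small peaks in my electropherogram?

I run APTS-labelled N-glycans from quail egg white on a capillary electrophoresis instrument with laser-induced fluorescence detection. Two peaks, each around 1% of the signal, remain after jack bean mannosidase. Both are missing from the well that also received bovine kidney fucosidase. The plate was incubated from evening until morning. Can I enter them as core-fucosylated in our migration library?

You cannot enter them that way yet. A glycan capped with GlcNAc can give the same pattern without any fucose. Your fucosidase may include as much as roughly 0.2% β-N-acetylglucosaminidase, and once that removes the cap, mannosidase can degrade the arm. This happens in the well, so the separation technique offers no protection.

Set up four wells containing no enzyme, glucosaminidase only, mannosidase only and fucosidase only. If glucosaminidase moves your mannosidase-resistant peaks, they have terminal GlcNAc. Identify products using APTS standards, since HILIC values for 2-AB glycans will not transfer.

Next, get mass spectra of the pool and look for the candidate compositions. A fucose residue accounts for 146.06 Da, compared with 203.08 Da for GlcNAc, and both may be present.

Contamination remains a suspicion until you test your vial. Read its certificate and try it overnight on a GlcNAc-capped standard lacking fucose, using your usual amounts. If that loses GlcNAc, switch to recombinant fucosidase. For now, enter "fucosylation not established" and quantify from the enzyme-free well.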